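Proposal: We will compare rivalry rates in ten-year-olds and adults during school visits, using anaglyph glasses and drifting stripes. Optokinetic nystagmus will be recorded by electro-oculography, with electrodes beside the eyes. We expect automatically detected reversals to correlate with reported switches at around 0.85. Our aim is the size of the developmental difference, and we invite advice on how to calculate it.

Review: This design infers how often something happens from a noisy proxy. A proxy can follow individual differences faithfully while shrinking them all, because artefacts contribute counts regardless of the real rate, whereas misses multiply with it.

Blinks and electrode drift could supply the artefacts here, and weak nystagmus the misses. Whichever age group switches faster would lose more events, making development look flatter than it is.

Limited evidence shows nystagmus detection overstating slow rates and understating fast ones, probably for these reasons. For your electrodes this is only a suspicion, so test it. In both age groups, record reported rivalry and physical reversals replayed at slow to fast rates. Plot detected against reference rates. Compression should appear as a slope h below one, and false alarms as a positive intercept f. Inspect which events are missed before blaming brief percepts.

Fit the ages separately, because restless children may generate more false detections, which could widen the gap if they are also faster. Where the fits agree, divide the difference by h. Where they don't, convert each group using (rate − f)/h. Publish the uncorrected figures too.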